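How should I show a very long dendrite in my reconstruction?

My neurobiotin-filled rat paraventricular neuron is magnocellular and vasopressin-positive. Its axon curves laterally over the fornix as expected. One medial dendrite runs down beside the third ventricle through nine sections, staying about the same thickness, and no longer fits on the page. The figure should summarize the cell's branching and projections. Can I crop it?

Keep it, because it may be another axon. Such neurons can have several axon-like processes, and a long course at unchanging thickness is one sign. Confirm its attachment by focusing through the origin, then follow it toward the suprachiasmatic nucleus. Trace your other "dendrites" fully before labeling them too, looking past myelinated bundles, where staining can drop out and return. Give separate numbers for independently arising fibers, collaterals and uncertain short beaded processes. Beads alone settle nothing. Write "axon-like" in the legend, since this anatomy is thinly documented and initial segments remain unconfirmed.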